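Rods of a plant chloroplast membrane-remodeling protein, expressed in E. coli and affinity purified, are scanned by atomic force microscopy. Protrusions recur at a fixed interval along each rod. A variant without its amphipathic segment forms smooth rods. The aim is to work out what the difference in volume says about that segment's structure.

Subtracting mutant from wild type usually measures a domain, but it also counts anything the domain carries. Bacterial lipid may survive purification, so after tip correction:

V ≈ 1.2M + L,

where V is protrusion volume in nm³, M is segment mass per protrusion in kDa, and L is lipid volume. Both terms share one spacing, and deletion zeroes both. Neither observation separates them.

L therefore needs independent evidence. Extract each construct and a blank with chloroform and methanol, then assay phospholipids. Favor protein if sensitive tests are negative and V stays near 1.2M.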